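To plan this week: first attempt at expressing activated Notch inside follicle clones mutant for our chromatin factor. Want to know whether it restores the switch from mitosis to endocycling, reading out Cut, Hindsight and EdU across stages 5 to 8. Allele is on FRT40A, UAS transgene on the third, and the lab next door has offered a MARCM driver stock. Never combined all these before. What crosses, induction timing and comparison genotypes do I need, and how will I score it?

First check that the driver is for 40A: you need hsFLP, UAS-GFP, tub-Gal4 and tub-Gal80 FRT40A. This week, start building mutant FRT40A/CyO; UAS-Notch-intra/TM6B through a double balancer, alongside a plain FRT40A version. Allow six to eight weeks to results.

Cross driver virgins to four kinds of male: FRT40A alone, mutant alone, FRT40A with Notch, and mutant with Notch. Pilot the first two now. Shock young non-balancer daughters at 37°C for 30 to 60 minutes, keep them at 25°C with yeast and males, and dissect at three, four and five days, since Gal80 and your protein need time to decay. Cut and Hindsight antibodies are usually both mouse, so split the ovaries, labelling live with 10 µM EdU for an hour.

If the stock uses actin-Gal4 instead, it may overwhelm Gal80 from stage 6, giving green non-mutant cells that mimic rescue. Check each stage in matched flies lacking FLP. If they leak, mark clones by loss of ubi-RFP on the Gal80 arm. Dissect gently and look for twin spots, since damaged cells also lose marker.

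Stage by chamber size and germline morphology, then score blind the fraction of clone cells positive for each marker against their neighbours. Aim for 15 to 20 chambers per stage and genotype, from several females. Include phospho-histone H3, because endocycling cells also take up EdU.

Rescue means Cut off, Hindsight on and no mitoses at stages 7 to 8, with EdU continuing. Notch alone should switch cells early, confirming that the transgene works. Rescue suggests your factor acts upstream of cleaved Notch, while failure suggests downstream or parallel action.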